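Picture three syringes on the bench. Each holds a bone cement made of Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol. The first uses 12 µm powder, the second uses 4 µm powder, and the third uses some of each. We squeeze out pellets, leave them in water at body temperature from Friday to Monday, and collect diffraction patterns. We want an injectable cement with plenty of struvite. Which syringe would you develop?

The product peaks in those patterns arise as water trades places with glycerol and becomes locked into crystals. With six waters per formula unit, you can build struvite. With just one, you get dittmarite.

Many of you chose the second syringe for its surface area. Unfortunately, fine grains seem to shut water out, through tight pores and an early shell, even in a pellet. Expect mostly dittmarite as the product, very little struvite, and no extra reaction. You can check that last claim. Divide each Rietveld weight fraction by its molar mass and compute P/(P + 3R), where P counts struvite, dittmarite and newberyite, and R counts unreacted powder.

So for struvite, choose the first syringe. If your thumb objects, choose the third, with roughly one part fine to three parts coarse. You surrender some struvite, but it can flow better than either powder alone, probably through closer packing.

Remember that the mechanism is inferred from little evidence. Measure your own phases and forces, and don't apply this to cement stirred with water.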